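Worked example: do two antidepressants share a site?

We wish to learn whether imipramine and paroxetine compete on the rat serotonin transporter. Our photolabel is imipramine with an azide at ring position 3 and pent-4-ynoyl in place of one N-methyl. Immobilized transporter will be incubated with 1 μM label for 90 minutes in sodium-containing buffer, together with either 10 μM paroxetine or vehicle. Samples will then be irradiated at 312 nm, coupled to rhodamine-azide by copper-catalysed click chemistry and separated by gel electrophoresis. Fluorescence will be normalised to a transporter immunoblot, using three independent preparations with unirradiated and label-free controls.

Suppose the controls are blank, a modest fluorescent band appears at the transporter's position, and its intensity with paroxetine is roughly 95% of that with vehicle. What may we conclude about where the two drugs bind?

Consider what the label experiences on entering the buffer. Imipramine's side-chain amine would be protonated at once, and that positive charge helps anchor it near Asp98 in the transporter's central site. Your label has a pent-4-ynoyl group on that nitrogen, which makes it an amide. It stays neutral, and it also brings extra bulk to the position where the charge belonged.

Over the next 90 minutes, this greasy molecule samples the central pocket without its anchor, while also partitioning into any detergent or lipid and onto the transporter's hydrophobic surface. Could 1 μM still be enough? Imipramine binds at roughly 10 nM or better, so a hundredfold loss would leave about half the sites occupied, whereas a thousandfold loss would leave about a tenth. Losses of the latter size or more are plausible here. Paroxetine, meanwhile, is at over ten thousand times its usual dissociation constant and should fill essentially every functional central site, so insufficient competitor is not a credible explanation.

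When the light comes on, the activated azide reacts wherever the label happens to be. With immobilized transporter as the main protein available, a modest band at that position is expected even without specific binding. Your blank controls show only that the band needs label and light. Transporter that had unfolded during preparation would give the same result, and the immunoblot would not reveal it.

You therefore cannot conclude that the drugs bind at different sites. The likeliest reading is nonspecific labelling by a probe that no longer behaves like imipramine, which is fully compatible with the two drugs sharing the central site, as they are understood to do. Remake the probe with an N-alkyl alkyne, such as pent-4-ynyl, to keep the amine basic. Confirm that the immobilized transporter binds radiolabelled ligand, that the probe displaces it, and that unmodified imipramine blocks labelling before interpreting paroxetine competition.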